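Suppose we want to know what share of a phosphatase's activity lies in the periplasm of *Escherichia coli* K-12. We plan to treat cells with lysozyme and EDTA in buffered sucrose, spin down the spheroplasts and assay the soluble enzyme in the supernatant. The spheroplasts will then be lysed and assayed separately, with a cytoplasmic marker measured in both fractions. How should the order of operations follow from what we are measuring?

Add lysozyme to the intact cells, as planned. Activity in the supernatant represents the periplasm only while the inner membrane holds back the cytoplasm. Detergent would break that membrane, so lysis must come last.

Delaying lysozyme matters when collecting PorK/N rings from a *Porphyromonas gingivalis* strain in which the early-lysozyme protocol leaves OmpA-like proteins swamping the large particles. Your enzyme is soluble, and such particles do not compete with it in an activity assay. Make the spheroplasts, check the marker for leakage, and divide the supernatant's activity by the total from both fractions.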